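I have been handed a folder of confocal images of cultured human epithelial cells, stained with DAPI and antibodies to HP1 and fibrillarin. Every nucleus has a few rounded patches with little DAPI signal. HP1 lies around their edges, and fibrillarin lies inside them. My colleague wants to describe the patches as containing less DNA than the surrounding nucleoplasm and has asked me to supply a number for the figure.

The fibrillarin inside these patches identifies them as nucleoli, whose interiors really are DNA-poor. I would want an anti-DNA antibody if they were Pdd1p bodies in developing Tetrahymena macronuclei, where weak DAPI staining probably conceals concentrated DNA. Human nucleoli give me no such reason to restain.

I will outline them using fibrillarin in single sections, subtract background from their mean DAPI intensity, and divide by the background-subtracted nucleoplasmic mean. I will label that value as relative DAPI intensity, and my colleague's description can stand.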